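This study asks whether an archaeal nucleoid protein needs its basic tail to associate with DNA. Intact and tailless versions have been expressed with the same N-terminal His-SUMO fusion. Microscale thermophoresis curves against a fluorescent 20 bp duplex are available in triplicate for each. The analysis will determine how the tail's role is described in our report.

All existing curves share one tag position and one probe length, either of which could determine the answer. His-SUMO might mask a contact that matters only when the tail is absent, so matching tags do not ensure a fair comparison. We will therefore remove the fusion from both proteins and measure cleaved and uncleaved pairs on 20, 40 and 60 bp DNA. Our primary estimate will be untagged KD(tailless)/KD(intact) at each length. We will classify the tail as necessary only if binding is lost irrespective of tag and duplex.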